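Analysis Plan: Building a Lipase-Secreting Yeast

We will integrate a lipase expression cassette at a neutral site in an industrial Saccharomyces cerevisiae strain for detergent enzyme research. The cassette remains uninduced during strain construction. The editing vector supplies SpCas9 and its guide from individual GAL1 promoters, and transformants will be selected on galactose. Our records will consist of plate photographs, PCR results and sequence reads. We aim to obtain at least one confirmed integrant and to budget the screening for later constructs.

Small colonies will be the primary candidates, although we expect no growth cost from the insert. The vector's two GAL1 promoters can recombine, which tends to produce large colonies with little editing, probably because the marker survives while editing components are lost. Choosing the strongest growers would thus waste reactions and understate what the vector can deliver.

We will plate sparsely, incubate for four to five days at 30°C, and assign size classes before restreaking. Twelve small, well-separated colonies will undergo PCR with primers outside the homology arms. Since the rule is established for few vectors, we will also test eight large colonies and report each class separately. Only clean positives will be sequenced.

The edited fraction among small colonies, p, will set later screens at n = ln(0.05)/ln(1 − p), rounded up, for an estimated 95% chance of at least one integrant. For example, p = 0.25 calls for eleven colonies.

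Confirmed clones will be cured of the plasmid and compared with the parent. Any lasting growth defect will prompt checks for petite mutations or harm from the insertion.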